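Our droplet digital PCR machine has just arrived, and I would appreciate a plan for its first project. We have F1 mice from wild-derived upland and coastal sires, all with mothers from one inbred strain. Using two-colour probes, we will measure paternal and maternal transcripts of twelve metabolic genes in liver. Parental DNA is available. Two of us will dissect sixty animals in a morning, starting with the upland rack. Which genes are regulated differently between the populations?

Please change the rack-by-rack schedule. Measuring both alleles in one well cancels whatever scales them equally, such as RNA input. However, liver transcription follows the clock and feeding, and one allele may respond more than the other. Your schedule would make that look like ancestry.

In field-grown plants, an hour or two can shift more ratios than population does. The effect may be smaller in an animal facility, so measure it as follows.

1. **Mix the groups.** House upland and coastal cages side by side in randomised blocks. Each dissector should alternate populations and log order, time, name and cage position. Randomising the PCR plate afterwards is no replacement.
2. **Validate the probes.** Choose transcribed SNPs from parental DNA and establish which allele is maternal. Sequencing would need a mapping-bias filter. Your equivalent is confirming that F1 genomic DNA reads close to 1:1.
3. **Quantify both alleles.** Use Poisson-corrected concentrations, require clear positive droplets in both channels, and derive one ratio per gene per mouse. This excludes alleles that are truly silent.
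4. **Graph population against dissection order.** If one population was finished before the other began, no model can reliably separate the two. Label the comparison confounded and collect an interleaved cohort.
5. **Model the drift.** With overlapping groups, fit log2(paternal/maternal) = population + block + dissector + a cubic of order within dissector. Weight by precision, include design covariates such as sex, and allow for littermates. Reduce the curve if animals are few.
6. **Show both effects.** State how many genes track order and how many track population, giving adjusted and raw estimates. A straight-line trend biases the raw estimate by its slope times the difference in mean dissection times.
7. **Inspect the measurements.** Look for variation beyond droplet counting error and closer agreement among siblings sharing haplotypes. Log ratios should broadly centre on zero, although twelve selected genes may not. Passing does not rule out confounding.

Differences that persist support cis-regulatory divergence in liver under your conditions, but do not establish adaptation.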